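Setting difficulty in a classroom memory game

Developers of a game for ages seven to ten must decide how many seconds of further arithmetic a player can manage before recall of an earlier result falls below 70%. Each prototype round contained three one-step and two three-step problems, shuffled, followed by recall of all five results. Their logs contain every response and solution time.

A curve of recall against delay alone would probably make long waits look too safe. Three-step results are harder for children to remember in their own right, yet in these rounds they tend to wait less, which flattens the curve.

Instead, fit logit(recall probability) = player + position + session + b × own problem is three-step + d × later solving seconds, with position categorical. Provided d is clearly negative, solve for 70% separately for each problem type and position, staying within the observed delays. Expect three-step results to need a tighter limit.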